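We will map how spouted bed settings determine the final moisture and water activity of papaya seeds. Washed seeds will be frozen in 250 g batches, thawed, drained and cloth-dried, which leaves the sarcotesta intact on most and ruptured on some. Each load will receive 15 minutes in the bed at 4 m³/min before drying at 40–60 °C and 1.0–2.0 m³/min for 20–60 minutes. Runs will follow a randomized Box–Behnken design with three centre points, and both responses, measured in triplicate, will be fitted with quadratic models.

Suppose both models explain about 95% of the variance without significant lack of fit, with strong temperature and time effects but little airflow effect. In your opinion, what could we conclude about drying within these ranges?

The sarcotesta is wet and sticky, so a variable mix of intact and ruptured coats could make loads clump and dry unevenly. To obscure the results, however, that mix would have to differ substantially between loads. Each contains thousands of identically handled seeds, all receive the same vigorous 15 minutes of spouting, and randomization turns remaining differences into scatter. With only about 5% of the variance unexplained, that scatter is small.

You could conclude that temperature and time largely determine final moisture and water activity within these ranges, and use the models to choose settings. Airflow above 1.0 m³/min adds little, consistent with drying limited mainly by water movement inside the seed.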